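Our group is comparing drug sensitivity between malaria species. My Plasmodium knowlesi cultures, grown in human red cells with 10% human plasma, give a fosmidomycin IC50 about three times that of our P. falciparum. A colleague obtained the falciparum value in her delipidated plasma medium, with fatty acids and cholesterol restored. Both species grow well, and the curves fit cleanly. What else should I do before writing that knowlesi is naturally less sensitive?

Retest both species in matched media, because the medium could explain your entire gap. In falciparum, even 10% plasma supplies enough salvageable lipid, probably geranylgeraniol, to partly bypass fosmidomycin's block. Delipidation lowers the IC50 about threefold even when untreated growth looks normal. Whether knowlesi behaves likewise needs checking. Split each donor's plasma, run both species in whole and delipidated portions, and center the delipidated dilutions threefold lower. Calculate IC50(whole)/IC50(delipidated) per donor, and compare species within each medium. Neither stripped plasma nor lipid-rich albumin reveals sensitivity without salvage, since prenols can remain available in both.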